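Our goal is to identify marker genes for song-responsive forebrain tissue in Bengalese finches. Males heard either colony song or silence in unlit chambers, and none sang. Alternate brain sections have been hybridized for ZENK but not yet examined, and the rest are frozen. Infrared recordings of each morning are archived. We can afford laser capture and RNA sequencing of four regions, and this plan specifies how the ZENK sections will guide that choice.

Targets will be chosen from birds verified to have stayed still. Song can provoke hopping in darkness, and hopping induces ZENK around the song nuclei. Ranking regions across all birds could therefore spend the sequencing budget on movement areas.

Before opening the slides, we will count hops, steps and wing movements during each session and the hour leading up to it, blind to treatment. Resting controls will supply a single cutoff for both groups. We will report exclusions and note that the retained birds may be less responsive.

We provisionally expect to lose about half the listeners, although that figure is poorly established. If we are k birds short and the fraction qualifying is p, we will run about k/p more before any capture.

Regions will be ranked by how far awake, still listeners exceed awake, still controls. Capture outlines will separate the HVC shelf and RA cup from the song nuclei and adjacent movement areas, which can lie within tens of micrometers. Regions induced only in movers will be ineligible, while those responding to both hearing and movement will remain candidates.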